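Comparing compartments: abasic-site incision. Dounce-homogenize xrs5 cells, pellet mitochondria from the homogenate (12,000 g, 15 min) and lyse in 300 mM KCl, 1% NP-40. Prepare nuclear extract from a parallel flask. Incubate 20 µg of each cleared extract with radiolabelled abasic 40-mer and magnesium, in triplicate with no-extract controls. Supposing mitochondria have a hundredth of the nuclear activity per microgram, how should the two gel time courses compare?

If I imagine getting a wrong answer with clean no-extract lanes and tight triplicates, I have to look at what entered the mitochondrial tube. The homogenate goes straight to 12,000 g, with no low-speed clearing spin. Nuclei and unbroken cells sediment at roughly 600–1,000 g, so essentially all of them will join the mitochondria. The 300 mM KCl and NP-40 will then extract nuclear proteins, including the abundant abasic endonuclease APE1, and clearing the lysate will not remove them.

How much would matter? Just 1% nuclear protein would double the supposed mitochondrial activity. Here I would roughly expect tens of percent, which would swamp it. With 20 µg of extract, APE1 may also exhaust the substrate before the first time point.

I therefore expect both gels to show rapid incision, with rates within a few fold or indistinguishable at the plateau, instead of a hundredfold gap. I would first remove nuclei with repeated low-speed spins, then gradient-purify the mitochondria and protease-treat them while intact. I would check lamin B and a soluble nuclear marker such as PCNA at a sensitivity below 1%, and dilute the extracts to compare initial rates.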